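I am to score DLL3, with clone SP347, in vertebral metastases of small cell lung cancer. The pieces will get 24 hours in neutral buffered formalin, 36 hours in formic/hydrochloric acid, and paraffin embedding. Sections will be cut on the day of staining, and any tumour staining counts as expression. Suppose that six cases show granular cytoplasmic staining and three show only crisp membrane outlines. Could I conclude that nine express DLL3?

Antigen fading on stored slides is the usual worry, but these sections will be fresh.

What holds my attention is a harsh chemical step that routine specimens never meet. It is tempting to treat such damage as pure subtraction, so that whatever survives must be real. But a treatment that alters tissue may also alter what stains in it, and only known negatives treated alike can show that it doesn't.

Here that step is the acid bath, and its effect is something I have to know, since I couldn't deduce it. After 24–48 hours in this mixture, SP347 stains expressing cells more weakly and can give negative cells a membranous stain, even after formalin. Nobody knows why. The evidence is from a few cell lines, so I can't say how often it happens in tissue, but nine could be an overcount.

Genuine DLL3 is typically granular and cytoplasmic, so I would record the two compartments separately and release the six. The other three would be "indeterminate, possible decalcification artefact", however many cells stained. I wouldn't call them negative, because the acid may also have erased real signal. To settle them, I would request undecalcified tumour, ideally from the same lesions.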